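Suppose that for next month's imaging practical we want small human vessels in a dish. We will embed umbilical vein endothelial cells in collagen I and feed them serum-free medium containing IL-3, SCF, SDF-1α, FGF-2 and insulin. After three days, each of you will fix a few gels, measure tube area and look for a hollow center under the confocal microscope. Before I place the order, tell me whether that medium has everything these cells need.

Most people would try the five factors just as they stand, so let us see whether anything speaks against that.

There is a very similar culture in which they fall short. Put human dermal lymphatic endothelial cells in a serum-free gel with only those factors, and you get mostly cords, with a few tubes that appear to fall apart. For those cells you add forskolin, IBMX, SB239063 and tubacin from the first feed, and open, branched networks follow in two to three days.

Now, where do our cells come from? The umbilical vein is a blood vessel. Blood endothelial cells make tubes with lumens on the five factors alone, and those tubes can last for weeks. We are asking for three days.

Here, then, is what you will do. First, suspend the cells at 2 million per mL in collagen I at 2.5 mg/mL, and give the gels 30 minutes to polymerize. Second, have your medium waiting. It is Medium 199 with Reduced Serum Supplement II, which brings the insulin, plus FGF-2 at 50 ng/mL and IL-3, SCF and SDF-1α at 40 ng/mL apiece. Third, feed as soon as the gels have set. Fourth, come back at 48 hours and replace the medium with more of the same. Fifth, fix at 72 hours.

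You will then divide your gels. Stain some with toluidine blue and measure tube area at positions you chose beforehand, so that you are not drawn to the prettiest field. Stain the others for CD31 and take confocal cross-sections, because that is the view in which you can confirm that a branch is hollow.

The first instinct was right for these cells, and I will order the five-factor medium as planned.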